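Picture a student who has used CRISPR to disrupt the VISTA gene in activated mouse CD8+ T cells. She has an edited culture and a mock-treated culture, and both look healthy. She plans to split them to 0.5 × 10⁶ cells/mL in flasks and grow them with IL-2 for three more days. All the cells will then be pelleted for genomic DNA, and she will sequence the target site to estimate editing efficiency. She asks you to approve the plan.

Now, some of you will be uneasy about that split. When would you be right to worry? You would be right if her answer depended on VISTA protein sitting on the cell surface. Seed these cells below something like three million per mL and that protein is lost within a day. In a staining experiment, her mock cells could then pass for knockouts.

But look at what she is collecting. Every cell goes into a DNA preparation. An edited allele stays edited in a sparse culture, and an intact allele stays intact, whatever is happening at the membrane. All she needs from these three days is healthy growth, and an ordinary split provides that.

So tell her to go ahead. She should seed both flasks as planned, feed them as needed, extract the DNA and amplify across the cut site. Then she can calculate the fraction of reads carrying edits, using the mock sample to judge background. Crowding the cells would only use up her medium faster.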